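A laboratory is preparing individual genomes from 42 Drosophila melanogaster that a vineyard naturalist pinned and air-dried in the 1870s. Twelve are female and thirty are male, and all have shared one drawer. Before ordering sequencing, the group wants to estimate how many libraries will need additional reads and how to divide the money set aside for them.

The usual approach treats usable DNA as proportional to body mass, which ignores losses after death.

Write usable DNA as U = c × m × s, where c is recoverable DNA per milligram before decay, m is mass and s is the fraction surviving. Taking c as equal, a 1.8 mg female and a 1 mg male give U(female)/U(male) = 1.8 × s(female)/s(male). The female falls behind once her surviving fraction is below about 56% of his. Slower drying, with longer decay, could cause that, and sharing a drawer would not undo it. Since one male can furnish a good genome at this age, survival appears to be the main constraint.

Hence assign females the higher probability of a weak library, one third to one half, against a precautionary tenth for males. Expectations add, so weak libraries = 12 × (1/3 to 1/2) + 30 × 0.1 = 7 to 9. Females, though outnumbered, get about 60% of the reserve.

This mechanism is conjectural, and laboratories report inconsistent outcomes. Sequence lightly first, compare insert length, mapped fraction and duplication between sexes, and revise the split accordingly.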